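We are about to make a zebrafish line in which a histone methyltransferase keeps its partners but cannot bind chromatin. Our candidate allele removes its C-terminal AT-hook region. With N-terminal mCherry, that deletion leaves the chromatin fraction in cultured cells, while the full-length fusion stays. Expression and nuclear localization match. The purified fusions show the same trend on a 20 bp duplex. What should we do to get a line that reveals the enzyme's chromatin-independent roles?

A protein can hold DNA through several surfaces, so a tag that blocks one may do no visible harm until another is deleted. Your result could reflect the combined effects of mCherry and the deletion. An untagged fish allele might then still bind chromatin, and you would mistake its remaining functions for chromatin-independent ones. Equal expression and localization cannot exclude this, so settle it before injecting embryos.

1. Predict DNA-binding residues along the entire enzyme, paying attention to the N-terminus beside mCherry. Place future tags away from likely contacts.
2. Make both proteins with a cleavable tag, cut it off, and remove the tag, protease and uncleaved material. This comparison matters most. If cleavage is impractical, prepare both proteins tagged at each end in turn.
3. Titrate these and your existing fusions against roughly 1 nM labelled DNA of 20, 40 and 60 bp, with matched buffer and GC content. A region that seems dispensable on short DNA may matter on longer DNA.
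4. For each condition, find R = KD(deletion)/KD(full-length). Divide the mCherry R by the untagged R. A value above one beyond replicate error means that mCherry inflated the defect.
5. Repeat the cell fractionation with untagged proteins and an antibody against a retained region, or with both proteins as N-terminal and C-terminal fusions.
6. Check oligomerization and partner binding, since the deletion could disturb either.

Make the line if binding is lost whatever the tagging and DNA length, and the cell results agree. If binding only weakens, the allele is a partial loss and cannot answer your question cleanly. In that case, mutate the other predicted contacts and test again, letting the untagged results guide you.

The evidence for this artefact is narrow, and its frequency is unknown. These controls will show whether it affects your enzyme in less time than it takes to raise a line.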